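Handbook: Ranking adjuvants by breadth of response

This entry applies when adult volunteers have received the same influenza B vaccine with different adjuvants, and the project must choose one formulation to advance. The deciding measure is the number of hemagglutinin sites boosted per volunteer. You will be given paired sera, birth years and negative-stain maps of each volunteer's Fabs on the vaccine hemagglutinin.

Most people would first count gains in the supplied maps. That could penalize an adjuvant that recalls antibodies whose Fabs bind the vaccine protein too weakly to be imaged.

1. Add hemagglutinins from strains the volunteers probably met earlier, because these may retain such Fabs.
2. Image each antigen separately with pre- and post-vaccination Fab, because strains look alike and existing immunity needs its own baseline.
3. Before ranking, count each site that increased on any antigen once, so that recall is included.
4. Verify added sites by serum competition, because evidence on such misses is sparse.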